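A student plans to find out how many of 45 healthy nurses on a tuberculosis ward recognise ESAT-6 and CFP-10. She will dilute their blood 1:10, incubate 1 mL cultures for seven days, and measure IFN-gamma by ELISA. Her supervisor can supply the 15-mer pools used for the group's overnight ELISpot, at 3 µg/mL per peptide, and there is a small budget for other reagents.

**1. What should she put in the cultures, and why?**

She should add each antigen as recombinant protein at 5 µg/mL. The pools match protein in overnight ELISpot on isolated blood mononuclear cells, but in seven-day diluted blood they draw little or no IFN-gamma from most exposed adults. Protein typically gives hundreds or thousands of pg/mL.

**2. Would a large protein response prove that a nurse recognises the antigen?**

It would not do so alone. Early peptide breakdown might explain the difference, but so might endotoxin in the protein. She needs an irrelevant protein made the same way, with similar endotoxin, and a positivity threshold drawn from unexposed donors.

**3. What should she do before recruiting?**

Labs differ in their results, so she should compare both formats and the irrelevant protein at day 7 in a few known responders and unexposed donors, and confirm that the pools work overnight. Any control signal must be resolved first. Unless the pools prove themselves at day 7, she should screen the nurses with protein.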